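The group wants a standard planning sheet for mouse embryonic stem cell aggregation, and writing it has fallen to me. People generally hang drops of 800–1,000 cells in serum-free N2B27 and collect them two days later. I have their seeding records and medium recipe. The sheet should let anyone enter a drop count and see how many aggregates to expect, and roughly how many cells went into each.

I cannot fill either output from seeding records alone. These conditions usually give multiple aggregates of mixed sizes. A default of one belongs to serum-plus-LIF drops or N2B27 in round-bottomed wells.

I will require a measured input, k, the average count in about ten photographed, unpooled drops, since existing evidence is scant and qualitative. Yield becomes drops × k × fraction recovered, and average founding cells are at most cells per drop divided by k. Anyone needing uniformity will be directed to non-adherent, round-bottomed wells.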